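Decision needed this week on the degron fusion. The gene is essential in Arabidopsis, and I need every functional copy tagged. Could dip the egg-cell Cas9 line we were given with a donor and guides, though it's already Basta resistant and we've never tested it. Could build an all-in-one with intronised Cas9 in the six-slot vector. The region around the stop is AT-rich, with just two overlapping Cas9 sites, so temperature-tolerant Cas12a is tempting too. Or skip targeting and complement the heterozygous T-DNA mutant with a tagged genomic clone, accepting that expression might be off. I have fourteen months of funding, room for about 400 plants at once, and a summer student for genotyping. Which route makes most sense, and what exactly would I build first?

Complement the T-DNA mutant. In a homozygous null, every functional copy is tagged, whereas targeting often yields around 1% or less and could consume your space and funding.

First build the genomic clone, with 2 to 3 kb of promoter, all introns, a flexible linker, degron and small epitope before the stop, and about 1 kb downstream. Use a red seed marker to save space. Make untagged and, if the degron allows, N-terminal versions alongside. Include any degradation effector, and avoid standard auxin degrons, which respond to endogenous auxin.

- In months 1 to 3, clone, check that the allele is null, test depletion in Nicotiana benthamiana and dip heterozygotes.
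- In months 4 to 6, keep about 20 T1s carrying the mutant allele per tagged construct.
- In months 7 to 9, genotype 32 T2s from each of eight single-locus lines. Choose three rescued lines with near-native expression.
- In months 10 to 14, test depletion in fixed T3s.

Give your student a wild-type allele assay with one primer outside the cloned region, or the transgene will make homozygous mutants look heterozygous.

Targeting is worthwhile only if native regulation proves critical. I'd then use temperature-tolerant Cas12a, which suits your AT-rich site, or intronised Cas9 if either guide cuts well. The untested line adds uncertainty and rules out Basta selection. With Cas9, start with one cassette of the better guide, since extras can help where targeting is poor but reduce precise insertions where it is already efficient. This may not hold in your vector, so check any additions against the single cassette, counting correct full-length alleles.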